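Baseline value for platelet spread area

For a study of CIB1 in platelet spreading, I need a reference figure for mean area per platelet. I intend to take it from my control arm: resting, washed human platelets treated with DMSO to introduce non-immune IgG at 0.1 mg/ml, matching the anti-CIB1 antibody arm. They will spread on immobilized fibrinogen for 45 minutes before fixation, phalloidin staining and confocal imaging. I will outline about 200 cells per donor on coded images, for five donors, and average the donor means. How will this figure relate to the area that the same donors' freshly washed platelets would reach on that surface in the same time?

Let's start with what we are measuring. Phalloidin outlines the actin footprint, which grows when αIIbβ3 engages fibrinogen and the cell pushes out filopodia and then lamellipodia. That takes ATP, calcium control and working signalling. A badly injured platelet would stay near its resting footprint, roughly 5 to 10 µm², whereas a well spread one covers roughly 25 to 50 µm².

So could the DMSO shrink our baseline? It can inhibit platelet activation, and a treatment that admits antibody could also let metabolites out. To lower the mean by a fifth, though, we would need about a quarter of the adherent cells to fail completely, or a lasting impairment across the population. Brief exposure followed by dilution or washing is unlikely to do that. DMSO leaves cells quickly, its inhibition is largely reversible, and platelets tolerate short exposures to several percent. We are also scoring adherent cells at 45 minutes, when spreading is nearing its plateau, so a modest delay costs little area. We would worry if concentrated DMSO stayed in the spreading medium, but nothing here suggests that.

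Could the IgG push the other way, through FcγRIIa? That receptor needs clustering by aggregates or immune complexes. Soluble non-immune IgG at 0.1 mg/ml is about a hundredth of the plasma concentration and should do little. Even if none entered the cells, we would see ordinary spreading, so this arm cannot demonstrate delivery, but our baseline doesn't depend on it.

We should therefore expect the control figure to be close to that of the same donors' freshly washed platelets, probably within roughly 10 to 15%, and slightly lower if anything. We can use it as the reference, described as the DMSO and IgG control, and it is the right comparator for the anti-CIB1 arm.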